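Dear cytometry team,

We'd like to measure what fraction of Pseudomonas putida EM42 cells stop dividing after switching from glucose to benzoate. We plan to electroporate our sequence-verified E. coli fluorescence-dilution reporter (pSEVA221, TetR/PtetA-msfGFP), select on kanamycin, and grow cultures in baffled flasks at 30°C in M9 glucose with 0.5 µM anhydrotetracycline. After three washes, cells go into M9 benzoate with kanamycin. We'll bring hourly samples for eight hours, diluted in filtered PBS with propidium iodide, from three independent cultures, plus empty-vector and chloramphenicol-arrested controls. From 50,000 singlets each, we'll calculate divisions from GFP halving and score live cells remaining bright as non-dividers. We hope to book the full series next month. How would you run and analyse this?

Fluorescence dilution counts divisions only if GFP synthesis stops at the switch and existing protein persists. Degradation is a small concern because msfGFP should be stable over eight hours. Plasmid loss is also unlikely to matter, since pSEVA221 replicates in Pseudomonas and selection continues. Three washes should remove most free inducer, while singlet gating and propidium iodide limit false bright events from clumps and dead cells.

Repression in the new host is less secure. A correct sequence does not show that a circuit built for E. coli makes enough TetR in P. putida, although results with Tet circuits in this species differ between labs, and some regulate well. Continued synthesis would keep dividing cells bright and undercount their divisions. Empty-vector cells reveal only autofluorescence, and a translation-blocked control would conceal leakage, so neither establishes the reporter's true floor.

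The arrested control has its own problem. EM42 derives from KT2440, which tolerates chloramphenicol well, partly through efflux. At a usual E. coli dose, these cells may keep growing and diluting GFP. The supposed zero-division reference would then drift downwards, drawing dividing cells into the non-divider gate. Simply omitting carbon is an imperfect substitute, because starving cells can complete divisions without growing.

Run one pilot before booking the series, with two precautions. First, test shut-off by following induced and never-induced reporter cultures through the switch, checking that they start well separated and that mean background-corrected GFP in the induced culture halves as cell counts double. Second, accept the arrested control only if its counts and fluorescence stay flat, substituting a titrated inhibitor such as rifampicin if needed. If both pass, anchor the bright gate to time zero and calculate divisions as planned, weighting each generation by its expansion to recover the starting fraction that never divided. Incomplete arrest is likely at standard doses, whereas troublesome leakage is plausible but less certain.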